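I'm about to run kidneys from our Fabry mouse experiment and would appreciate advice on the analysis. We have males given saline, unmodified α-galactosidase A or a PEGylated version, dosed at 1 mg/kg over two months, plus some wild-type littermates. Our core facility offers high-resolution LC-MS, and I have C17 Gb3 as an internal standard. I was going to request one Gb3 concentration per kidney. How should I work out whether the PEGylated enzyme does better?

Ask the core for three sums per kidney, covering Gb3 with zero, one and two extra ceramide hydroxyls, and judge your enzymes on the non-hydroxylated sum. The other two classes are almost untouched by infused enzyme. With a single concentration, expect about half the saline level to remain even when treatment works well, which could shrink a twofold advantage to a few percentage points.

Have the core collect positive-ion scans over m/z 750–1600 and match protonated ions at 2 ppm. They should search acyl chains from around C16 to C26, unsaturated ones included. Common d18:1/16:0 Gb3, at neutral mass 1023.67, belongs in the zero class, and its hydroxylated partners lie 15.9949 and 31.9898 Da higher. If they prefer sodium adducts, warn them that a potassium adduct falls just 0.021 Da from an added hydroxyl.

Run pooled extracts from both saline and treated animals first. Use these to finalize the species list, and assign classes by structure before anyone compares groups. Then quantify each species against your C17 standard, express it per milligram of protein, and add within classes for each mouse.

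For your main result, take natural logs of the non-hydroxylated sums and calculate exp(mean for PEGylated − mean for unmodified). Exponentiate the confidence limits of that difference too. A ratio below one favors PEGylation. Alongside it, show 100 × treated/saline for each class and the total, since the hydroxylated lipid is still a storage burden.

Finally, test the assumptions. The evidence comes from short treatment of few male mice, and improved ranking has not been shown directly. See whether your hydroxylated classes match saline, and regroup by chain length and unsaturation to check that hydroxylation explains the response best. If PEGylation lowers those classes, report that as a finding. If both enzymes bring non-hydroxylated Gb3 down to your wild-type level, you will need a lower dose to separate them.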